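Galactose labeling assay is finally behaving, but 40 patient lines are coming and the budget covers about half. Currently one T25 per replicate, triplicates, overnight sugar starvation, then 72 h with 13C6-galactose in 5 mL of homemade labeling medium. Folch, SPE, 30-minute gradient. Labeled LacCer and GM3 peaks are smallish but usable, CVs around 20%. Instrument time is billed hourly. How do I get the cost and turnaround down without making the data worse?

I'd cut instrument time and simplify the labeling first, keeping cell numbers up until your peaks have room to shrink. Pilot these changes on one control and one patient line:

1. Shorten the run to 12 to 15 minutes, using scheduled MRM for the main species, including M+12, usually the largest labeled form. For 120 samples, that saves at least 30 hours. Check for ion suppression using existing extracts.
2. If these are fibroblasts, try regular 25 mM glucose DMEM with 2.5 mM tracer and no starvation. Restricting glucose can reduce labeling, probably by slowing synthesis. The gain is uncertain, so compare labeled amount per mg protein at 24 and 48 hours with your current protocol.
3. Label in 3 mL per T25 at the same concentration, saving 40% of the tracer. Check that the cells tolerate the full incubation. If peaks grow enough, try 12-well plates at 100,000 cells per well.
4. Reconstitute in half the volume for larger peaks, and report labeled fraction, which cancels most recovery variation.
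5. Compare a single-phase methanol extraction with Folch plus SPE. It's faster and avoids splitting GM3 between phases, but keep SPE if signal-to-noise drops.

If CVs fall to about 16%, duplicates will match the precision of your current triplicates. With 15-minute runs, that means 20 instrument hours instead of 60, before QCs, and 60% less tracer. Otherwise, screen in duplicate and repeat borderline or abnormal lines in triplicate.

Use one lot of medium, and run randomized batches with a shared control line and pooled QC.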